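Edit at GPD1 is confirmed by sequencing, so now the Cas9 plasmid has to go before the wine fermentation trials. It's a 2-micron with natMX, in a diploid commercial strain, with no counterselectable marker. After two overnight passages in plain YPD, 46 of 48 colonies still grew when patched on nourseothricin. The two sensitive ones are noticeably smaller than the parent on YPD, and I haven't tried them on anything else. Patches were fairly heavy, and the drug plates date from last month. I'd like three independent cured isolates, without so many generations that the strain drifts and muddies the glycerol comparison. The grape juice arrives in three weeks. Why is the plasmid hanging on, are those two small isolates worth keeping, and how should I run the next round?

The plasmid is probably just being lost slowly, since 2-micron plasmids are high-copy and partition well, and two overnights may be only 10 to 15 generations. Your count may also overstate retention, because heavy patches can grow on weakened drug plates. Restreak a dozen thinly on fresh 100 µg/mL nourseothricin, with the untransformed parent and a known carrier as controls. You may already have cured isolates.

I wouldn't use the two small ones in the trial. They may be petites or have a chromosome abnormality, and either could distort glycerol yields. No growth on YP glycerol indicates a petite. Compare them with their edited siblings too, since normal-sized siblings make the GPD1 edit an unlikely explanation. Freeze them only as backups.

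Start the next round now, alongside the retest:

- Freeze the edited strain and start three separate YPD cultures, ideally from independently edited clones.
- Dilute 1:1,000 daily for two or three days at 30°C, giving 20 to 30 generations, which carries little risk of drift. Passage the parent alongside as your fermentation control.
- Plate each passage on YPD for 100 to 200 colonies per plate, and replica-plate lightly onto fresh drug plates. Even at 2% loss, 300 colonies per line gives about six candidates.
- Take normal-sized sensitive colonies from the earliest successful passage, restreak, and keep one plus a spare per line.
- Confirm growth on glycerol and absence of both natMX and Cas9 by PCR. Resequence GPD1, checking that no wild-type allele remains, and freeze immediately.

This should take about two weeks, leaving time for starter cultures. If a line gives no sensitive colonies among several hundred on plates that kill the parent, suspect integrated natMX and switch to another edited clone rather than passaging further. Ferment all three isolates separately, so that any stray mutation shows up as an outlier.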